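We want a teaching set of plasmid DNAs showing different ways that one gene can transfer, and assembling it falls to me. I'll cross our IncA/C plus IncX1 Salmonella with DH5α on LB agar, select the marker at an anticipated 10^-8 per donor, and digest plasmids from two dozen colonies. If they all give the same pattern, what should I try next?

Picking another hundred is tempting, but I'd still be hunting for variety among rare events without varying where they land. Selection this stringent can uncover several sorts of rearrangement, and a given recipient may show mainly one sort. Even recA⁻ laboratory strains can differ, for reasons nobody has established.

Identical digests might therefore say more about DH5α than about the donor's repertoire. I could waste weeks on duplicates, or discard a donor capable of supplying the whole set. Since other groups have had mixed outcomes, changing strains is a test with no promised result.

My next attempt will use counterselectable HB101 and E. coli C beside DH5α, all mated with the same four independent cultures. I'll screen about 25 colonies per strain for the gene and replicons, and compare digests with the donor's, looking for slightly enlarged plasmids and for two replicons on one molecule. Before labelling the tubes, I'll transform each type into a common plasmid-free host and re-mate into one reference recipient and its original recipient. Those that now transfer far more often can be presented as probable cases of rare rearrangement followed by efficient conjugation.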